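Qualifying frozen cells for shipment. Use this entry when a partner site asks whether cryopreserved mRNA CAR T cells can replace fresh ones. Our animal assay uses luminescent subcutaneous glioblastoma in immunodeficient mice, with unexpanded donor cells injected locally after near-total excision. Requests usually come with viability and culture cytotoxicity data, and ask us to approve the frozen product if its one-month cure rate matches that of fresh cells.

1. Base approval on tumor burden during days 2–8. Unexpanded T cells lacking any CAR can eventually eliminate about 80–100% of these remnants, so matching cure rates could pass a product that has lost all CAR activity.
2. Image postoperatively and on alternate days, and calculate each animal's change in log signal. This captures CAR killing before nonspecific regression begins, near day 8.
3. Run saline, same-donor mock, and irrelevant-CAR controls. Each product must outperform both matched T cell controls early to demonstrate targeting.
4. Consider a five-day expansion if the process permits, because it tends to lessen background cures and graft-versus-host disease.
5. Enroll mice using a residual-signal cutoff, because remnant size strongly affects remission.
6. Pilot every donor for variability, CAR persistence, and mock regression, then lock the window. These planning figures have limited support, and the timing comes from expanded cells dosed twice.
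7. Allow about 16(σ/Δ)² + 1 mice per arm, where σ is the standard deviation of the change and Δ is the potency loss you must detect. Approve only if the confidence interval excludes that loss.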